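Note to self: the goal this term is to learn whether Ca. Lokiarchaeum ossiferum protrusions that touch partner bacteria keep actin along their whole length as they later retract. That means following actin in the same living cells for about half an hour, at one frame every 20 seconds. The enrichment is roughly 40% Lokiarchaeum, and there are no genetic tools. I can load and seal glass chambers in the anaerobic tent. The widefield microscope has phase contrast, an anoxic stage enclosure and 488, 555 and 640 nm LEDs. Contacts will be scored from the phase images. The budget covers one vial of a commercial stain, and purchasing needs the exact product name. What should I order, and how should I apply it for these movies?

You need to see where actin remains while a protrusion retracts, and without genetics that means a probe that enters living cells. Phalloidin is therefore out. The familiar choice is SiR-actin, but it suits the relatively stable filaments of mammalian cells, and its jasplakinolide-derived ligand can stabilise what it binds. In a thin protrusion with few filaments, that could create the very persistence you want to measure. Before weighing such side effects, I need to ask which exact product gives a signal in Lokiarchaeum. It must cross an unusual membrane and bind a distant relative of its intended target. Changing either the ligand or the dye could affect those steps, so even similarly named probes cannot be assumed equivalent.

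Reasoning stops there, and the choice rests on limited experimental evidence in this organism. The original far-red FastAct generally labels cell bodies and moving protrusions in sealed anoxic culture. SiR-actin and FastAct_X tend to be too faint to use, for reasons that remain unsettled. Stained protrusions also grow at roughly half their usual speed, which could not be predicted from the probe's design.

I would therefore order Spirochrome's SPY650-FastAct, the version with no X. Mix the stock into the culture at 1:1,000 inside the tent, seal the chamber, and allow three hours or more before imaging in phase and at 640 nm every 20 seconds.

Use the first movie to verify that stationary protrusions remain bright along their length, and measure native retraction speeds only in unstained cells. I am reasonably confident this will show where actin remains, though the dose and incubation are workable conditions and may not be optimal.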